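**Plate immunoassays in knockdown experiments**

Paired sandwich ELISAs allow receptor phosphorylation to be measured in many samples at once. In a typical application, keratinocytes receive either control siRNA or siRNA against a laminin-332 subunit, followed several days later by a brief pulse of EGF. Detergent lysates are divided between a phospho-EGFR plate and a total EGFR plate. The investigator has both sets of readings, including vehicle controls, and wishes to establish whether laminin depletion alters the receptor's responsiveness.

Measure surface EGFR in matched wells that receive no EGF, and report phosphorylation both overall and per surface receptor. Detergent releases internal receptors that the ligand never encountered. Because matrix depletion may change the exposed fraction at constant total abundance, an unchanged ELISA ratio can conceal altered activation.

1. Treat intact, chilled cells with membrane-impermeable biotin, then quench and lyse. Stimulated wells are unsuitable because EGF promotes receptor uptake.
2. Recover labeled proteins on streptavidin and immunoblot. Define S as EGFR divided by a surface control unaffected by knockdown. Verify that cytosolic proteins and unlabeled samples give no signal.
3. From the plates, obtain R, the phospho/total ratio minus its vehicle value, and T, total EGFR per unit protein.
4. Scale all three to control siRNA and compute R × T/S within each replicate. This reduces to R/S when totals match.

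Tabulate R and S beside the result, which is an index and does not establish mechanism. Support for this correction comes from one cultured receptor system, so let the measured S determine whether it matters for EGFR.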